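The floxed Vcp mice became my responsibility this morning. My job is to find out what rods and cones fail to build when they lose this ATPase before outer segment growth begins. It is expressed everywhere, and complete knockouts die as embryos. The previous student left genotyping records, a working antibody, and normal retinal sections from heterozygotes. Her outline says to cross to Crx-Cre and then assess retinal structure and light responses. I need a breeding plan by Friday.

Her outline leaves open which Crx-Cre, and that could change my answer. I want the 219-kb BAC-Crx-Cre. The 12-kb promoter version would also remove Vcp from pigment epithelium and some brain regions, which need it too. I could end up with whorled retinas in stunted, dying pups and wrongly conclude that photoreceptor VCP organizes the layers. With the BAC driver, layering and growth can survive a deletion that still blocks outer segments.

Neither light responses nor healthy heterozygotes would settle this. Both drivers can ruin the electroretinogram, and one working allele can conceal unwanted deletion.

After confirming the construct, I will check a tdTomato cross for labeled photoreceptors, unlabeled pigment epithelium, and any bipolar labeling. Then I will breed Cre-positive flox/+ to flox/flox and verify protein loss on sections. Histology and electron microscopy come at postnatal day 9, recordings near day 15, and further histology near day 17.

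Support for this choice is narrow, so I will still watch weights and teeth and investigate other tissues if whorls appear.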